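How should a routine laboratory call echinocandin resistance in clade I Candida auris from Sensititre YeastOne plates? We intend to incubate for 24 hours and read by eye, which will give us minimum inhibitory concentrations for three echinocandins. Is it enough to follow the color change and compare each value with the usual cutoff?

Most people start by trusting the color, but that falsely makes about a third of clade I FKS1 wild types resistant to caspofungin. Their entire row stays pink, as a true mutant's can.

When that happens, compare growth with the drug-free well and report the lowest concentration giving about a 50% reduction. Label this subjective, off-label reading. Performance in other laboratories and clades isn't established, so verify it with sequenced strains. Never let caspofungin decide alone. Always read anidulafungin and micafungin by color, and treat either exceeding 0.25 mg/L as a possible mutant.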